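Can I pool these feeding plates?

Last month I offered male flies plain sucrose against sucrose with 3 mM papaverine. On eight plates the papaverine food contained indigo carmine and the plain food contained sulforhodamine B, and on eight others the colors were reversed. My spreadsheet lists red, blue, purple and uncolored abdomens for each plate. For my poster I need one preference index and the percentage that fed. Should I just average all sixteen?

Best answer: That average would probably exaggerate avoidance and understate feeding. Papaverine can make indigo carmine less visible over time. Where the two shared a food, flies that ate only papaverine may have been scored as uncolored, and mixed feeders as red. Pooling only halves that error.

Use just the eight plates with papaverine in sulforhodamine B. For each, calculate participation as colored flies over all flies, and require at least 50%. Then calculate (red − blue)/(red + blue + purple), which is negative for avoidance. Dye preference no longer cancels, so measure it on plates of red sucrose against blue sucrose.

You cannot rescue the other eight by counting uncolored flies as blue, because some red flies may also have eaten papaverine. No correction factor exists either, as the fading has only been described qualitatively. You can look for it by holding blue food with and without papaverine for your full storage and feeding time.

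If you need more replicates, make the papaverine red and the plain sucrose blue on every one.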